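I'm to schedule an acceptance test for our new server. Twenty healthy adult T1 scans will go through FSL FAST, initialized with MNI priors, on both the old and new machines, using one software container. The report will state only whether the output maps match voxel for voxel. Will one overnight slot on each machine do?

Version differences would be the usual worry, but the shared container removes them.

I do notice an imposed starting guess, and fits can pass errors in such guesses into their estimates. MNI initialization can bias FAST, apparently toward white matter, and averaging the outputs wouldn't cancel that. For accurate volumes, I'd build age-matched priors from prior-free segmentations and keep them active through final classification, which would need a longer booking.

But to mislead me here, the bias would have to affect whether the machines agree. Both receive the same scans and the same priors, so identical computation will give identical maps, errors included. Nobody will draw an anatomical conclusion from them.

I'll book the two slots, keep the MNI initialization, and subtract each pair of maps in the morning.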